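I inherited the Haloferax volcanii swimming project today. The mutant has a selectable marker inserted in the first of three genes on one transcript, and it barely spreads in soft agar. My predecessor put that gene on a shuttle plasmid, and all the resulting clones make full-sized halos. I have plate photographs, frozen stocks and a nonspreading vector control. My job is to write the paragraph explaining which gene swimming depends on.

I need to know whether genes two and three went silent and then recovered. The plasmid could have recombined into the locus and restarted them, even in every clone, which the insert-free control cannot reveal. I don't know how likely that is here. I'll repeat the halos with wild type, mutant, control and rescued clones, measuring both transcripts from those cultures. I'll also run junction PCR for integration and outside-primer PCR for repair. Swimming without those transcripts would credit gene one. If they have returned, my paragraph can only name the operon.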